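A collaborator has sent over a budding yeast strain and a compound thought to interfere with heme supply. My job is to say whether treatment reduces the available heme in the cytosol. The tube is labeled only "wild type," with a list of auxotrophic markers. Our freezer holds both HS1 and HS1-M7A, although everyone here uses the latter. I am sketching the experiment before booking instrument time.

A sensor can only report the loss of heme that it was holding, and its starting load depends heavily on HAP1. In S288C derivatives, where Hap1 is defective, M7A is roughly a quarter to a little over half full and HS1 is saturated. With functional Hap1, as in W303, free heme is much lower. M7A is then usually almost empty, while HS1 is around 70% full. Following our lab habit could make an active compound look inert.

First, I will establish the HAP1 genotype, asking for the pedigree and checking the locus if necessary. This decides most of the design. Functional Hap1 points to HS1 for a decrease, with M7A reserved for substantial increases. Defective Hap1 points to M7A for moderate changes either way.

Second, I will calibrate both sensors in this strain. Heme-depleted cells supply the empty eGFP/mKATE2 ratio, and permeabilized cells saturated with hemin supply the full one. For a sample ratio R, occupancy = (R − R_empty)/(R_full − R_empty).

Third, I will read both in untreated log-phase glucose cultures and keep the one whose downward range best exceeds the scatter between replicates. Evidence for the W303 baselines is thin, the case for HS1 is an inference from them, and M7A sometimes reaches about 40% despite functional Hap1. Another medium or growth phase would need another pilot.

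Fourth, I will check that the baseline makes sense. With functional Hap1, nearly empty M7A is no sign of deficiency provided HS1 is well loaded. Unexpectedly high occupancy would make me consider peroxide, which mobilizes heme, and test catalase activity.

Finally, I will compare treated and vehicle cultures, measuring total heme separately because the pools can diverge. Any time course gets HAP1-matched controls, since losing Hap1 slows delivery of new heme. I will report occupancy, as concentrations would require assumptions about affinity and oxidation state.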